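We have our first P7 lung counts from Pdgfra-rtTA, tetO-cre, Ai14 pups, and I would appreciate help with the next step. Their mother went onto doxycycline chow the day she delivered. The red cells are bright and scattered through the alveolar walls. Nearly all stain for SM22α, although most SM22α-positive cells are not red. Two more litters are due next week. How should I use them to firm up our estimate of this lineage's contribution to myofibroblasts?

Use them to test whether you are missing much of the lineage. Your pups depended on milk for their doxycycline, which was probably insufficient. Finding SM22α in nearly all red cells tells you their fate, but that can happen even when few eligible cells recombine.

First, stain your spare sections for PDGFRα and calculate what percentage of those cells are red.

Leave both expectant mothers on regular diet. When one delivers, weigh her pups and inject 100 mg/kg doxycycline intraperitoneally into each that day. For a 1.2 g newborn, draw 12 µL of 10 mg/mL drug in sterile saline, use a 30-gauge needle and look for backflow. Feed that mother 625 mg/kg doxycycline chow over P0–P7, which becomes your labeling window. Keep the other litter undosed to establish background.

Repeat the PDGFRα count in genotype-matched pups. The reported improvement has not been quantified, so your comparison with the old sections matters. Should coverage remain low, check the injections before piloting extra doses. Estimate the lineage's contribution only once coverage is good.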